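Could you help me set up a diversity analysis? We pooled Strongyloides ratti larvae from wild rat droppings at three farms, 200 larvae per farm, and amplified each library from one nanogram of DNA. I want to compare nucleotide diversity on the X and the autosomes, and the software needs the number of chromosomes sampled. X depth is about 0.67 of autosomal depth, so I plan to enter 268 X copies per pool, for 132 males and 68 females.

Settle those counts first, because each pool could contain 200 females and 400 X copies. After PCR, S. ratti females can show roughly two-thirds X depth, probably because their X is about two points richer in AT.

1. Reports conflict, so test your own protocol on replicate samples of infective larvae, which are all XX. Their X:autosome ratio is b.
2. Convert each farm's ratio R into a male fraction, m = 2(1 − R/b), assuming equal DNA per larva.
3. Enter 200(2 − m) X copies and 400 autosomal copies, then estimate diversity.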